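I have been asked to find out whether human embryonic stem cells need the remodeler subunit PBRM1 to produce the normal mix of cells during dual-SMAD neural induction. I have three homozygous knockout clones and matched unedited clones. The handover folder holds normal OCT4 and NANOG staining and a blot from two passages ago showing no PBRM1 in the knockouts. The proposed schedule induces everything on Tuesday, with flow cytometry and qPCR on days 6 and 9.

My first question is whether the protein could still be acting when the cells meet the induction medium. That is a real risk with a degrader such as ACBI1. If it goes in alongside the cue, leftover protein or chromatin that has yet to change may carry cells through an early decision, making the target look unnecessary. In that setting I would begin a day ahead, then shift the start and the washout separately.

These clones, however, have lacked PBRM1 for at least two passages. There is no protein left to clear, and their chromatin has had many divisions to adjust. An extra day would accomplish nothing, so Tuesday stands.

I will plate all clones at the same density, induce them together and feed daily. On both collection days I will gate SOX2, PAX6 and NGFR jointly and measure PAX3 and MSX1, comparing genotypes across independent inductions. If they match, I will report that cells lacking PBRM1 can produce the usual populations by these markers under this protocol.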